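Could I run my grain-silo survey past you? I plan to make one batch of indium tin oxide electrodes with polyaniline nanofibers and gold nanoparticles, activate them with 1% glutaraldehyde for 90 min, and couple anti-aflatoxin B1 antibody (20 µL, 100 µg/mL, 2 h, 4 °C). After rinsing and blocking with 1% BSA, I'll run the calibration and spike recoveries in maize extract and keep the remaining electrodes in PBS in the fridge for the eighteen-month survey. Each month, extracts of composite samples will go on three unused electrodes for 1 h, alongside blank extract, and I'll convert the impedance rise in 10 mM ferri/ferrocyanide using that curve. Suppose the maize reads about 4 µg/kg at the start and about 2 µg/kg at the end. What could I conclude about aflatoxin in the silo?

The calibration describes freshly made electrodes, while your last samples will meet electrodes that have soaked for eighteen months. Over a week or two in the fridge, I would expect immobilised antibody to retain most of its activity. Your survey lasts about 78 weeks, however, and even a loss of 1% a week would leave less than half.

The PBS does more than keep the surface wet. It allows antibody to unfold and loosely held antibody and BSA to leach, exposes unreduced glutaraldehyde linkages to slow hydrolysis, and permits microbial growth unless it stays sterile. At neutral pH, polyaniline also loses its acid doping, and prolonged contact with water and oxygen can change its conductivity and adhesion. Both toxin capture and its conversion into an impedance change are therefore likely to drift, most probably towards a smaller response.

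Little drift is needed to explain your result. A linear sensor would have to lose half its sensitivity, but with the usual logarithmic calibration, halving the concentration is only 0.3 log units, so a considerably smaller signal loss could suffice. The monthly blank tracks background but contains no toxin with which to test sensitivity, and three equally aged electrodes can agree while all reading low. Meanwhile, aflatoxin B1 is quite stable in dry stored maize, so a real halving is not the natural expectation.

You could not conclude that aflatoxin had fallen. Sensor ageing is the likelier explanation, and the true level could be unchanged or even higher. Prepare fresh electrodes for each round and calibrate them with fresh standards in maize extract, including a known spike. If you keep the single batch, recalibrate monthly and replace it when sensitivity becomes inadequate. Also freeze ground portions of every composite, so that early and late samples can be compared in one run, ideally by HPLC or LC-MS.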